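Preparing a specimen can remove its most loosely attached parts, which then appear never to have been there. In cultured Toxoplasma cysts, mild detergent kept in every staining buffer extracts a protein from the rim of older cysts. The protein seems to move inward with age, although a brief detergent pulse leaves it at the edge.

Likewise, a weak protein complex treated with the cross-linker DSSO can split on a native gel while remaining whole in solution. The reagent possibly weakens a contact without bridging it, letting electrophoresis pull the halves apart, and good material gets discarded.

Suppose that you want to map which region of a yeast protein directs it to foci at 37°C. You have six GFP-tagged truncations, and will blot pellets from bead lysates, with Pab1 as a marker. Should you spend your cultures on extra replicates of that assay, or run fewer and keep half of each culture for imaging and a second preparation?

We advise the second. Fractionation is your detergent or gel, and truncations may differ in tolerance as young and old cysts do. One that enters foci but binds weakly could score negative in every replicate, and you would assign targeting to the wrong region.

Native pellets can miss proteins recruited under mild heat even when Pab1 is present, probably because the association is fragile. Image an aliquot, and crosslink the remainder of the reserved half before lysis: 1% formaldehyde, one hour in ice water, then 0.1 M glycine. This can recover them, though evidence is limited and, as DSSO warns, cross-linkers have artefacts of their own. Accept only enrichment over fixed unstressed cells, with Pyk1 still soluble.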